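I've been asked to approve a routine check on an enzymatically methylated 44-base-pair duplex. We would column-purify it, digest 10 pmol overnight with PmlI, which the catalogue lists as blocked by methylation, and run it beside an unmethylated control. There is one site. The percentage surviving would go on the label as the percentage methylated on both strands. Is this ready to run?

The plan takes the word "blocked" as all or nothing. Yet things described as off often keep some activity, and a long incubation lets the product collect. Pichia yeast strongly secreting a protein from a methanol-induced promoter can stain as darkly on a colony blot without methanol as with it, probably because leaked protein accumulates and the stain saturates.

My doubtful off state is a duplex methylated on one strand. If it is only partly protected, it lands in both bands. I would mistake the cut portion for unmethylated DNA and certify the rest as finished product.

Eco72I, which recognises the same site, does this for unknown reasons. At 1.8 units per pmol for 16 hours, it cuts roughly half of hemimethylated DNA, with either strand modified. For PmlI that is only a suspicion, but the plan must wait for a check. I'll anneal unmethylated, top-methylated, bottom-methylated and fully methylated versions of our duplex, find conditions that cut all of the first and spare the last, and measure the fraction h cut in the middle two. If a matching digest cuts fraction C of our batch, I'll report incomplete methylation between C and C/h, using the smaller h.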